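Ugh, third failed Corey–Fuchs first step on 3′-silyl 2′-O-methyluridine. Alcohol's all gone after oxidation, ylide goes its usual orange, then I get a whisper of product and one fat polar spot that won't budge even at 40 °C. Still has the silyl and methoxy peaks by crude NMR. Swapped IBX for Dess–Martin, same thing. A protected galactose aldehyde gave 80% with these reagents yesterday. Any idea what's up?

The galactose result clears your reagents. If your uracil is unprotected, that's the likeliest culprit. The 2′-methoxy favours a C3′-endo sugar, possibly letting the base react with the aldehyde, so benzoylate N3 on a small batch.

Mask the 5′-hydroxyl with DMT, then use benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8) in pyridine for 3 to 4 hours. Work up and detritylate with 3% trichloroacetic acid and triethylsilane (3 equivalents) in dichloromethane, watching for silyl loss if it's TBS. Purify, confirm the NH is gone, then oxidise and olefinate.

If it still fails with the benzoyl intact, check the oxidation crude by NMR in dry DMSO-d6.

1. A weak aldehyde signal near 9.5 ppm with exchangeable doublets near 6 ppm suggests hydrate. Coevaporate three times with dry toluene (brief Dean–Stark if stubborn), recheck, then add immediately to preformed ylide at 0 °C.
2. If it's clean aldehyde, suspect dibromotriphenylphosphorane. Make the ylide with 2 equivalents each of carbon tetrabromide, triphenylphosphine and zinc, and keep it cold.

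LCMS of the polar spot helps too, as aldehyde plus 18 supports hydrate and a phosphonium mass means an adduct. For the alkyne, fall back on Ohira–Bestmann, watching for epimerisation and silyl or benzoyl loss.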